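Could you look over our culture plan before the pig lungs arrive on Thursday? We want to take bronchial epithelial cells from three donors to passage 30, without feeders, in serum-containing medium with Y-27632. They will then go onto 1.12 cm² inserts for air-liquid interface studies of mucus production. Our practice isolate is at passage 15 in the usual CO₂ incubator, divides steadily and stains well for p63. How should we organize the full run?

Make one major change: expand the new cells at 2% O₂. Your usual incubator supplies roughly ambient oxygen. Cells grown there to passage 30 will cover an insert, but almost always round up and detach within about two weeks of airlift. Neither low oxygen nor Y-27632 at that stage saves them. Steady division and p63 staining give no warning.

Air seems natural for airway tissue, but you are propagating basal cells, whose niche may contain less oxygen. The actual mechanism is unknown.

1. Starting on Thursday, keep the isolates in a humidified incubator at 37 °C with 2% O₂, 5% CO₂ and the balance nitrogen.
2. Use collagen I and 3:1 DMEM:F12 containing 10% serum, standard cFAD supplements and 10 µM Y-27632. Mixed cell shapes are normal until passages 10 to 13. Freeze stocks periodically.
3. Seed 200,000 cells/cm², which is 224,000 per insert. Allow two to four days for confluence, then feed differentiation medium from below only.
4. Differentiate at ambient oxygen and retain Y-27632. Late-passage sheets generally develop gaps without it.
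5. Pilot each donor at the intended passage, with and without inhibitor, for at least three weeks. Calculate resistance as (sample ohms − blank ohms) × 1.12 cm². Good cultures can hold above 1,000 Ω·cm². Detachment or a return to baseline by day 14 signals failure.
6. Stain separately for cilia and mucins, expecting less differentiation than in young cultures.

This advice rests on sparse evidence from one laboratory, and late cultures vary, so let your pilots decide. Treat 2% as a starting point, since the optimum is unknown. So is the passage at which failure begins, which means your practice isolate needs its own differentiation check. Record each stock's oxygen history too, because it can shift readouts such as baseline IL-8 secretion.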